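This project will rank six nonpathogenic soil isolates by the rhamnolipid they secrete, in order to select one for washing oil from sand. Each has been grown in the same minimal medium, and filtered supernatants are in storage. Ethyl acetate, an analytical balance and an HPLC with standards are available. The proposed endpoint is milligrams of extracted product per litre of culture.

The usual first choice would be to acidify generously, extract and compare weights. That could rank isolates by their extraction losses. Too much acid, like too little, promotes an interphase, probably of proteins and peptides, which can withhold half or more of the product while leaving the water nearly empty.

We will therefore select the pH before ranking. About 3 is expected to suit minimal medium, but this rests on limited evidence from Pseudomonas putida. Triplicate 10 mL aliquots from each isolate will be set to pH 2, 3, 4 and 5, with overshoots corrected. Each will receive 2 mL of ethyl acetate, be shaken at about 250 rpm for 30 minutes at room temperature, and be centrifuged. Interphases will be graded and saved.

HPLC concentrations and measured volumes will supply the initial (S), aqueous (A) and organic (O) masses. The chosen pH will be that with the greatest O/S and clearest boundary. Removal, (S − A)/S, will serve only to estimate trapping by its excess over O/S.

Isolates will be ranked on supernatant concentration, with extracted yield reported alongside.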